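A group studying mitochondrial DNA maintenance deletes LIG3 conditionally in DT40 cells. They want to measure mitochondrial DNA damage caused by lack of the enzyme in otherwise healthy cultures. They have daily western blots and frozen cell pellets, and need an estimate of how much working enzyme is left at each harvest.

Begin with what produces each signal. A blot measures antibody binding:

Band = active LIG3 signal + inactive LIG3 signal + cross-reacting signal.

Only the first term represents function, so a band cannot establish that working enzyme remains. In induced DT40 cells, extract ligation collapses by days 2 to 3 while the band persists. Which other term explains this is unknown.

Ligation instead reflects the ligases active under the reaction conditions. LIG1 and LIG4 repair breaks in living cells but contribute little to the reaction below. Thus, whole-extract joining approximates LIG3 activity, which leads to this procedure.

1. Harvest induced and control cells daily through day 5 and at day 3.5, scoring apoptosis each time.
2. Lyse by three freeze-thaw cycles in hypotonic buffer, extract at 500 mM KCl, clarify, and dialyze.
3. Combine 0.5 to 2 µg of extract with 50 ng of cohesive-ended linear plasmid in 20 µl of 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. Incubate for one hour at 25°C.
4. Deproteinize and separate on agarose. With P as circles, dimers, and multimers, and L as linear substrate, calculate J = P/(P + L).
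5. Because J saturates, calibrate against diluted control. Residual activity equals the control mass giving the same J divided by the test mass.
6. Confirm that raising depleted extract from 0.5 to 5 µg gives no joining, whereas adding about 5 ng of purified LIG3 restores it. Cross-check by ligating labeled oligo(dT) on poly(dA).
7. Measure damage between the activity minimum and the rise in apoptosis, typically on days 3 and 3.5.

This estimate covers the whole cell and cannot exclude traces in mitochondria. Findings also vary among laboratories, so plot band, activity, and apoptosis together for your own cultures.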